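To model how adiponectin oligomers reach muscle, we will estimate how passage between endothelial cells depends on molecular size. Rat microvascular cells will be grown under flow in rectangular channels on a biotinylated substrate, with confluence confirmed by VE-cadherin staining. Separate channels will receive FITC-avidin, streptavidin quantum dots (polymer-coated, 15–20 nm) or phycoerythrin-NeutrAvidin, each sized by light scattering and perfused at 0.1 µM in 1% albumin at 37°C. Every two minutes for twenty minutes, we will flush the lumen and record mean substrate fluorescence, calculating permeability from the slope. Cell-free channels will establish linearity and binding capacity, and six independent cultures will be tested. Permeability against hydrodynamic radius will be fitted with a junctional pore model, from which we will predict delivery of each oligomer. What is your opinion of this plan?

Capture on a biotinylated substrate records that a probe has crossed the monolayer, whereas the pore model assumes that it crossed between cells. Several other weaknesses are already covered. Cell-free channels should reveal saturation and allow for differences in brightness, light scattering should expose aggregated stocks, and flushing removes free luminal probe. Binding is effectively irreversible, so little captured signal should wash away.

The route remains untested. Microvascular endothelium at 37°C actively takes up and transports material in vesicles, and albumin promotes caveolar traffic. Polymer-coated quantum dots of 15 to 20 nm can fit inside these vesicles, and their surface may encourage uptake. Avidin is strongly cationic and can adsorb to the glycocalyx and be internalised, unlike the more nearly neutral NeutrAvidin. Twenty minutes is enough for uptake and some transcytosis. Mean fluorescence would then combine junctional passage with probe carried through, held inside or stuck on cells. Because true junctional flux should be smallest for the largest probes, even modest uptake could dominate their signal.

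None of the planned checks would expose this. Cell-free channels have no vesicles, VE-cadherin staining would remain continuous, and uptake can produce a linear slope in all six cultures. Occasional gaps in the monolayer could likewise admit large probes while disappearing into the average. With only three sizes, each chemically different, a pore model could fit acceptably while giving the wrong pore radius and misjudging delivery of high-molecular-weight adiponectin.

There is thus a substantial risk of mistaking probe-specific cell handling for junctional size selectivity. The ambiguity is clear, although its magnitude is uncertain, and two changes are justified. First, image each probe confocally against VE-cadherin at early times, fitting only substrate-level signal that emerges beneath intact junctions. Second, replace the mixed probes with a size series sharing one near-neutral chemistry, such as NeutrAvidin bearing different lengths of polyethylene glycol. The resulting model would predict only the junctional component of oligomer delivery.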